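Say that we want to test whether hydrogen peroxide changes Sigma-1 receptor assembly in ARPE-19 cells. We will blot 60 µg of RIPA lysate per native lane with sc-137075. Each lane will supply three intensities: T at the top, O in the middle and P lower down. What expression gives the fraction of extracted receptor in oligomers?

Intensity records antibody binding, whether specific or not. Here P represents protomers and possibly dimers, and O represents oligomers. T persists in knockout cells, so it is background despite the antibody's single SDS-PAGE band.

Receptor signal therefore totals O+P. The obvious expression, (O+T)/(O+P+T), adds background to both numerator and denominator, pushing the fraction toward one. Removing T gives O/(O+P).

Define O and P as the regions absent from knockout lysate on the same native gel or, lacking that, provisionally by BD-1047's lower-to-middle shift. Then compare O/(O+P) between peroxide and vehicle lanes.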